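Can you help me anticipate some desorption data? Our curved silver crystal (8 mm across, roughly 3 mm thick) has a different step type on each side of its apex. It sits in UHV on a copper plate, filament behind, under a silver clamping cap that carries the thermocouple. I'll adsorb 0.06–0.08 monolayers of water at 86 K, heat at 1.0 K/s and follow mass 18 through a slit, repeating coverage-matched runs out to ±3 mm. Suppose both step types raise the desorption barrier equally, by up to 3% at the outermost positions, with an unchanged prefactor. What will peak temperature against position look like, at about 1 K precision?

Expect a roughly symmetric, shallow V or U, with the lowest peak temperature at the apex and a rise of about 4–5 K at each end. The two sides should agree within your precision.

With a fixed prefactor, heating rate and coverage, peak temperature scales almost in proportion to the barrier. Submonolayer water leaves silver at roughly 150–160 K, so 3% gives a shift several times your 1 K precision. Step density grows about linearly with distance from the apex, giving a V if the barrier follows it, and the slit will round off the bottom. Points near the centre may be indistinguishable.

Uneven heating could imitate this only if the surface varied by several kelvin. Silver's thermal diffusivity is roughly 2 cm²/s, so heat spreads over 4 mm in about 0.1 s. At 1.0 K/s, that implies differences of around 0.1 K or less, far too small to matter. Any lag between cap and crystal is common to all positions and shifts the whole curve without changing its shape.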